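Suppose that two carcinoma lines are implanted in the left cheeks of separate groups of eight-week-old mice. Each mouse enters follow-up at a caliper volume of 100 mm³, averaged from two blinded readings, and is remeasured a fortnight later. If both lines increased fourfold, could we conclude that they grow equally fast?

The denominator assigns an entire lump to one ingredient. Anything else in such a total is credited to that ingredient, and can outweigh it. Similarly, a viral structural protein can pellet abundantly from culture fluid without forming particles, probably because it is shed on membrane scraps that also sediment.

The extra material here is cheek muscle. Inflated baselines shrink both ratios, and a line starting with less real tumor could grow much faster yet appear to tie.

Equality therefore does not follow. A cheek reading near 100 mm³ often represents almost no tumor, and averaging preserves that bias. Take both volumes by CT, subtracting the mirrored healthy side, with baselines well above rescan error. Without imaging, drop fold-change and compare later absolute volumes on a fixed day after implantation.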